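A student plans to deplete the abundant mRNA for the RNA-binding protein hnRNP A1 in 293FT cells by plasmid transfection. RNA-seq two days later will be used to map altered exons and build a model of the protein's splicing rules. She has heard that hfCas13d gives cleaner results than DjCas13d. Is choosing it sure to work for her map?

**Is hfCas13d cleaner in this system?**
Yes. With abundant targets, DjCas13d typically alters expression of hundreds of other genes, even when rRNA appears undamaged. hfCas13d alters far fewer, with roughly equal knockdown.

**Does that guarantee a correct splicing map?**
No. The advantage concerns expression, some genes can still move, and other labs' results are mixed.

**What should she do?**
She should test both enzymes with one spacer and untargeted mCherry, each against its own control guide. If hfCas13d depletes enough without lowering mCherry more, she should use it and confirm key exons by siRNA.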